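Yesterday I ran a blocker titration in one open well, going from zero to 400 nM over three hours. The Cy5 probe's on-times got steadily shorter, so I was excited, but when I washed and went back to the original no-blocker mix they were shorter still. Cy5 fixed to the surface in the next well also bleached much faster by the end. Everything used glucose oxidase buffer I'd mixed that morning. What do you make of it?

Your oxygen scavenging most likely faded. Shortening that persists after washout, plus faster bleaching next door, suggests bleaching was cutting the on-times short. Glucose oxidase in an open well keeps turning incoming oxygen into gluconic acid, so the pH falls and the enzymes suffer. Your original mix had aged too. A blocker effect remains possible, but this run can't show it.

Check the old buffer with a pH strip, then try freshly made no-blocker mix. If on-times recover, it was the buffer. If not, check whether laser power or temperature rose.

Repeat in sealed chambers with 50 to 100 mM Tris at pH 8 and about 2 mM Trolox, adding enzymes just before each measurement. Shuffle the concentrations and interleave zeros. If pH still drifts, switch to pyranose oxidase with catalase.

A blocker competing for the same site may displace a short probe even without a toehold, though not in every system. Check that any shortening grows with concentration and reverses on washout.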